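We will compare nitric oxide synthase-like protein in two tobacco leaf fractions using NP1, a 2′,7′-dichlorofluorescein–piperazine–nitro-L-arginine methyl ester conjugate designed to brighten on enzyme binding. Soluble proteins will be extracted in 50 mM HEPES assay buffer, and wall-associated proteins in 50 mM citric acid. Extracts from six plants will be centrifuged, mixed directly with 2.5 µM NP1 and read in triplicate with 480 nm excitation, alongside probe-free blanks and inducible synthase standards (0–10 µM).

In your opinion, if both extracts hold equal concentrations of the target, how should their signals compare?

Because you mix the extracts directly with NP1, each extraction solution also becomes the assay medium. HEPES holds the soluble fraction near neutrality, but 50 mM citric acid starts at about pH 2.2. Leaf material might raise that to roughly 3, and neither centrifugation nor micromolar probe will neutralise it.

I would not worry much about small pH differences around neutrality. The chlorines lower the dye's phenolic pKa to roughly 5, keeping it in its bright anionic form, and any change in quenching by the piperazine should be comparatively modest. Your acid extract is far outside that range. At around pH 3, dichlorofluorescein is mostly in protonated and colourless lactone forms that absorb little at 480 nm. Protonating the linker may relieve quenching, but it cannot rescue a dye that is barely being excited.

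The acid also acts on the target. Recognition of an arginine analogue depends on a folded pocket with correctly charged residues, so binding is likely to be weak at this pH. Some protein may unfold irreversibly or precipitate. Probe-free blanks correct only for background fluorescence, and standards in neutral assay buffer experience neither effect, so the calibration would translate the missing signal into missing protein.

At equal target concentrations, I would expect the citric acid wall fraction to read far below the HEPES fraction, possibly near the blank, falsely suggesting that the protein is mainly soluble. Exchange both extracts into the same HEPES buffer and confirm their pH before adding NP1. Spike synthase into each after exchange to check that the responses match, and into a separate sample before acid exposure to check survival. If binding does not recover, extract the wall proteins with a neutral high-salt buffer and desalt them before the assay.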